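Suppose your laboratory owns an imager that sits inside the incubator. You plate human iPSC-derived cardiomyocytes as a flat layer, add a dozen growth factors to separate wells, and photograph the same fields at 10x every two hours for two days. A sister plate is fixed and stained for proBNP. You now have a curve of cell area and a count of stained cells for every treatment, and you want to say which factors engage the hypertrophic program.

Measure NPPA and NPPB mRNA for all twelve factors before you dismiss any. Frequent photographs cannot reveal a response that leaves cell area unchanged, and in these cells even endothelin-1 may do that. Your stained plate is no safety net, because proBNP can miss a two- to fivefold transcript rise.

So take cells at least 30 days old and give them nontoxic doses for 24 hours without serum. Include vehicle, 100 nM endothelin-1 and a moderate stimulus, 10 nM bryostatin-1. Run quantitative PCR, and subtract the mean Cq of ACTB and 18S from each target's Cq to get ΔCq. Fold change is 2^−(ΔCq treated − ΔCq vehicle). Your replicates are differentiations, ideally four or five.

When may you say "inactive"? You may say it when both controls respond and both genes have upper confidence limits below a threshold drawn from vehicle variability.

The evidence here is narrow, so try those controls on your own line and imager. And remember that transcripts demonstrate signaling, while enlargement needs its own proof.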